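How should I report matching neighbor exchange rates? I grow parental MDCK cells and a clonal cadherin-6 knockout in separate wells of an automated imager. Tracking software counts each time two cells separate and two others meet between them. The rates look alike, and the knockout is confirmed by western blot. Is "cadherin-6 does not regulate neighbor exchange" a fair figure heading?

Your genotypes sit in separate wells, so no knockout cell ever touches a parental one. Competing junctions can respond to relative adhesion, which uniform loss may leave balanced. Seed labeled knockout cells among parental cells. Classify each four-cell group by whether one or both separating cells, joining cells or surrounding neighbors lack the protein. For each class separately, divide failed exchanges by groups scored, and compare with all-parental groups in that well and with pure knockouts. Until then, use "Exchange rates are normal in uniformly knockout monolayers."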